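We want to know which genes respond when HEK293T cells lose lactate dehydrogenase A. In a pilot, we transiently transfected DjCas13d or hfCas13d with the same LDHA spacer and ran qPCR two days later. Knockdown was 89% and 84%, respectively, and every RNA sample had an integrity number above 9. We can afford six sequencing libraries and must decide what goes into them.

Most people would take DjCas13d, since it removed more target and the RNA looks intact. Tracing where the counts come from leads to a different choice.

Binding its target activates Cas13d, which then also cuts bystander RNAs. For each gene, therefore:

Observed change = response to LDHA loss + effect of bystander cutting.

The second term grows with the amount of activated enzyme, and so with target abundance. A non-targeting guide activates nothing, so subtracting that control leaves the term in place. Replicates merely estimate it more precisely. With DjCas13d, it can move hundreds of genes up and down while rRNA looks normal. With hfCas13d, it is usually far smaller at similar knockdown. The procedure follows from this.

1. Look up LDHA abundance in your cells. Treat the top 5% of transcripts, where it will probably fall, as risky. No safe cutoff is known.
2. For such a target, choose hfCas13d and give up the five points. If depletion is insufficient, change guides. Weakening DjCas13d is unreliable, because distortion can accompany even modest knockdown.
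3. Co-express an untargeted fluorescent reporter. At 24 to 48 hours, calculate R = signal with targeting guide / signal with non-targeting guide, for each enzyme. R reproducibly below one suggests bystander cutting, as do extra bands below 28S rRNA. A normal R does not prove specificity.
4. Sequence three targeting and three non-targeting hfCas13d samples.
5. Check whether reporter or Cas13d transcripts fell with targeting. If you later test both enzymes at similar knockdown, distrust changes unique to DjCas13d.
6. Confirm key hits without Cas13, since extremely abundant targets can provoke some bystander cutting even by hfCas13d.

This ranking comes from a few targets in transiently transfected cells, and other labs report mixed results, so use step 3 to test it in your own cultures.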